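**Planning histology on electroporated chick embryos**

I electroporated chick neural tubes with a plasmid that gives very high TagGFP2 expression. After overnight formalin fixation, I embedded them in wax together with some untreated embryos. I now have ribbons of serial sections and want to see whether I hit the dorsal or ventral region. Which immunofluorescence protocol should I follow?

**Accepted answer**

Image the TagGFP2 directly first. Abundant protein can stay visible after embedding, while antigen retrieval may extinguish it, so two days of staining could be unnecessary. Just dewax in xylene, rehydrate through graded ethanol to water, and mount in aqueous DAPI antifade. Use FITC filters, with an untreated embryo at the same exposure. Reserve the next section for antibodies in case the signal is weak, missing or uncertain. Support comes from mouse lung and labs' experiences differ, so verify survival in a known positive embryo against an immunostained neighbouring section.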